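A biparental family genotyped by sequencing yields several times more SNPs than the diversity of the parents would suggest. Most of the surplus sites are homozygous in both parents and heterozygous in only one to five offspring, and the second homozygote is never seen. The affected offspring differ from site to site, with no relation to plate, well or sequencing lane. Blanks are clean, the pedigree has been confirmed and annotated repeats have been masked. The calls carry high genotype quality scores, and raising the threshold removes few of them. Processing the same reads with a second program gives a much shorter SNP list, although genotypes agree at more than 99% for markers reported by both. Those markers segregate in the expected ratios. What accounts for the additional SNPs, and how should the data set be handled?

The additional SNPs are most likely monomorphic sites where the first program calls sequencing or PCR errors as heterozygotes. A real allele carried by one parent should appear in about half the offspring, even if that parent was miscalled. Errors instead appear in a few scattered samples per site and almost never produce the second homozygote. Contamination would follow particular samples, and new mutations are far too rare.

Genotype quality only measures confidence under the caller's model. If that model ignores base quality, underestimates error or counts PCR copies as independent evidence, a couple of wrong reads can earn a high score.

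I would handle the data as follows.

1. Compare allele depths at surplus and shared heterozygous calls. True heterozygotes centre on 50% alternative reads, whereas errors usually have only one to three such reads among many. Unusually high depth, poor mapping quality or several variants on the same reads would instead suggest misaligned paralogues that escaped masking.

2. Filter on the cross. Require well-covered parents, with about ten reads or more each, whose genotypes predict segregation. Then require a minor allele frequency of at least 0.1, comfortably below the expected 0.25 or 0.5. In a small family, also require more than five carriers.

3. Set heterozygous calls with under about 20% minor allele reads to missing where depth allows, and remove sites with excessive depth or more than about 20% missing data. Keep segregation tests lenient, so that real distortion survives.

4. Compare the survivors with the second program's list. They should largely converge, and good markers should join linkage groups without inflating the map.

The simplest alternative is to use the second program's calls or the shared set, since recombination usually limits resolution in one family more than marker number does. No resequencing is needed.

The 99% agreement supports only the shared markers, because the surplus sites never entered that comparison. To compare programs in an outcrossing F1, classify all their well-genotyped sites before step 2 by observed heterozygosity, since parental calls can be wrong. Below 0.2 (AA×AA), count calls carrying the minor allele as errors. Above 0.8 (AA×aa), count homozygous offspring, which exposes missed heterozygotes. At the mappable sites between, count genotypes inconsistent with AA×Aa (minor allele frequency up to 0.37) or Aa×Aa (higher). Quality scales differ, so try several cutoffs and compare each class's errors at similar numbers of usable calls.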